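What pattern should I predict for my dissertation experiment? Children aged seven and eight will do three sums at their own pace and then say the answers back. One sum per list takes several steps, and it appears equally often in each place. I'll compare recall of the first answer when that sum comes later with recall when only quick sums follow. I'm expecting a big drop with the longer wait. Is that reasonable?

With exactly one long sum per list, your first answer gets the short wait only when it comes from the long sum itself. Every long-wait answer comes from a quick sum.

Children this age recall answers to long sums worse than answers to quick ones. You are therefore comparing a harder answer held briefly with an easier answer held longer. If the effects add, expect a smaller drop than forgetting alone would produce. It could even vanish or reverse, depending on their sizes.

Adjustment cannot rescue this first-position comparison, since own length and delay always change together. Add lists so that they vary separately. With three sums, use all eight combinations of short and long.

To measure forgetting, hold the first sum's length constant, for example by comparing first answers from short-short-short and short-long-short lists. To measure what a long sum costs its own answer, compare first answers from short-short-short and long-short-short lists. Score against the child's own answers, and make your prediction of a drop for the matched comparison.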